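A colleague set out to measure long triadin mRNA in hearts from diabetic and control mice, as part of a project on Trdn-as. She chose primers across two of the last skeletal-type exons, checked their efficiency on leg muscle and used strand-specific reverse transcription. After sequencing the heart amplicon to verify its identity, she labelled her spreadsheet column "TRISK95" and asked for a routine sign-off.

The label is not yet justified. Cardiac Trdn-as shares its promoter with a sense RNA that splices an unannotated first exon onto triadin's remaining exons. This RNA has the same strand and amplicon as her target, so it passes all her checks and should inflate her estimate.

She should repeat the qPCR with a forward primer upstream of that promoter, crossing the splice from common sequence around exon 8 into skeletal exons 9–10 and omitting the cardiac end. Because TRISK51 can also amplify, claiming TRISK95 needs full-length transcript or protein evidence.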